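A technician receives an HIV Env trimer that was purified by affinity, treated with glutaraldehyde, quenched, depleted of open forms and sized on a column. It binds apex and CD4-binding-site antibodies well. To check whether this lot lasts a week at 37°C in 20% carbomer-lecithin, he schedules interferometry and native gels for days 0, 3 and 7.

**When would this schedule be too sparse?**

It would fail with unfixed trimer, which can lose both signals entirely within three days in this adjuvant, regardless of good thermostability.

**Does that apply here?**

It does not, because glutaraldehyde has cross-linked his protein, and fixed trimers generally last the week. His schedule can confirm that for this lot.

**How should he analyze the results?**

For each antibody, he should calculate 100 × response at time t / this lot's unincubated response, within the linear range. High retention with a persistent trimer band means the lot held up.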